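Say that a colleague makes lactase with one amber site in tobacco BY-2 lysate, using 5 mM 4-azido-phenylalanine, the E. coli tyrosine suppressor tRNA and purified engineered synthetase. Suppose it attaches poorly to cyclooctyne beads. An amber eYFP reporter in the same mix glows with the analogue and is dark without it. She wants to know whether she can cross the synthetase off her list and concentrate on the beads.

Start from what produces each reading, after subtracting a template-free blank.

In this lysate, the tRNA and analogue give readthrough without added synthetase. Call that fluorescence H. Adding the enzyme changes it by some amount G, so the complete reaction reads

C = H + G.

Omitting the analogue abolishes fluorescence, giving N ≈ 0. Her comparison therefore measures

C − N ≈ H + G.

This can be large even when G is zero. To isolate G, she must measure H in a reaction lacking only the synthetase. Dividing by an amber-free eYFP reference, R, puts the gain on the scale of ordinary expression:

G/R = (C − H)/R.

A reproducibly positive value shows that the enzyme works. If C matches H, its activity is unproven, and she should titrate it from zero.

None of these terms identifies the inserted residue, and the background protein might carry something that cannot click. So before changing beads, she should run C, H, N and R in replicate, and look for the azide by click labeling the lactase with a dye.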